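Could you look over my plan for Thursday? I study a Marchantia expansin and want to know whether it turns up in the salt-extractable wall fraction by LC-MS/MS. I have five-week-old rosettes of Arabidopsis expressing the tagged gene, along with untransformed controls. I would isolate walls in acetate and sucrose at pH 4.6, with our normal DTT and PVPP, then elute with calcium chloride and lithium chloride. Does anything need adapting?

Nothing does. If you were grinding Marchantia thalli, I would have you put 10 mM of the reductant TCEP in with 20 mM DTT and PVPP beforehand. That tissue can go almost black in acid despite DTT, and a desalting column won't rescue it. But only your gene comes from the liverwort. The walls, phenolics and oxidases belong to Arabidopsis, which behaves well in your buffer. Process both lines side by side in the cold with protease inhibitors, perform your two salt elutions, desalt, and inspect a gel before digestion.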